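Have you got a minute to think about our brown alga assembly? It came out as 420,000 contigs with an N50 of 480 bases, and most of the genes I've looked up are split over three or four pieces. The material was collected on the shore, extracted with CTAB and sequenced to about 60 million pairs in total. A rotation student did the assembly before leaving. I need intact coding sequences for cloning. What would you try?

I'd reassemble from the raw reads after checking what is in them. Sixty million pairs should be enough, and my best bet is that the shore material brought in diatoms, bacteria and small animals, along with several algal genotypes. Contaminants inflate the contig count and take up depth, while allelic variation breaks up the genes you want.

First, align the pieces of a few split genes to a related protein, using Ectocarpus or Saccharina. Overlapping pieces with small differences suggest alleles, so assemble one individual if the libraries allow it. Overlapping identical pieces suggest poor assembly settings, so check the student's log for k-mer size, pairing and harsh trimming. If they used SOAPdenovo-Trans, look instead for trimming that was too light, since it can recover far fewer intact coding sequences without error correction and a Q15 sliding window. Gaps with few reads suggest too little usable depth. A DIAMOND search of a few thousand contigs will show how much is foreign, and SortMeRNA will show how much of the sequencing went on rRNA.

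The other possibility is poor RNA. Coverage piled at the 3′ ends points to degradation, while intronic and intergenic sequence points to DNA, which CTAB carries over. Look for the original RNA traces and whether DNase was used. Reassembly won't cure badly degraded material.

For the new run, trim lightly with fastp, remove rRNA and use rnaSPAdes with the correct strandedness. Add a Trinity assembly and merge with EvidentialGene. Remove contaminants afterwards, taking care because diatom and brown algal genes can look similar. Judge the result by full-length target genes and stramenopile BUSCO scores rather than N50.

You may not need a better assembly to start cloning, though. If you have both ends of a gene, put primers in the UTRs, amplify from cDNA with a proofreading polymerase and sequence several clones. Brown algal genes are often GC-rich, so try 3 to 5% DMSO. Use RACE for missing ends. If you need dozens of genes, I'd extract DNase-treated RNA from one well-cleaned individual and get long-read cDNA sequencing.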